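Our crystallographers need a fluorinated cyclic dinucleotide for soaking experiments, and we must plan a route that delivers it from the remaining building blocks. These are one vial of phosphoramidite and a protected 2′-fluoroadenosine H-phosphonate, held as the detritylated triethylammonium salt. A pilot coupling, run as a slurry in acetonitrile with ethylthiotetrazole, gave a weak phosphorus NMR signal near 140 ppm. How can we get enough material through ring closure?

The supply of cyclic product is capped by the amount of linear dimer, whose phosphite triester gives that signal. Dimer forms when activated amidite meets a dissolved hydroxyl partner. For n millimoles of salt with molar solubility S in V millilitres, the fraction dissolved at the outset is at most SV/n, up to one. Activator strength does not enter this expression, so a slurry calls first for better solubility.

The usual detritylation treatment can provide it even when no trityl remains. If the protecting groups tolerate acid, stir the salt for 10 minutes in dichloromethane (12 mL/mmol) with 10 equivalents of water and 6% dichloroacetic acid in dichloromethane (another 12 mL/mmol). That supplies about 9 equivalents of acid, so two pyridines per acid means adding 18 equivalents.

Water destroys activated amidite, so evaporate and co-evaporate three times with dry acetonitrile. Residual pyridinium dichloroacetate is the probable activator, so omit both purification and further activator. Dissolve at 0.4 M in acetonitrile, then couple with 1.3 equivalents of amidite at 0.1 M for 10 minutes.

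The gain has not been quantified, so take a small portion through cyclization before promising an amount.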